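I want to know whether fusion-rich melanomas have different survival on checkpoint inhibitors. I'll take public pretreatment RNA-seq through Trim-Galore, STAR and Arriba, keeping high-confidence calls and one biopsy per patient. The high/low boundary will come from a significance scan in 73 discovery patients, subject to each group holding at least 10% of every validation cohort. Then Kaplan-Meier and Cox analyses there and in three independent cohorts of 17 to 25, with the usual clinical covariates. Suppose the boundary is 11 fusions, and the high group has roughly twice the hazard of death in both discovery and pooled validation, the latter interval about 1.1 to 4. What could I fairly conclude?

Scanning for the most significant boundary inflates the discovery hazard ratio and invalidates its nominal p-value. That optimism does not carry into independent patients tested at a fixed boundary. The 10% rule does consult the validation cohorts, but it uses only their fusion counts, so it cannot select for a survival difference. The validation estimate is therefore a fair test, and its agreement with discovery argues against a cutoff artefact.

The other concern is whether 11 fusions means the same thing everywhere. Depth, read length and tissue preservation affect Arriba's yield, and a shared pipeline does not cancel those differences. Misclassification unrelated to outcome would usually weaken the association. To create a twofold hazard, the cohorts yielding more calls would need substantially worse survival and a much larger share of high patients, with a similar bias arising separately in discovery. That is possible but not the likeliest reading, and stratifying the Cox model by cohort and checking read depth would address it.

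The fair conclusion is that, among checkpoint-treated melanoma patients, high pretreatment fusion burden is associated with shorter survival, and that the association replicated in pooled independent data. The figure to quote is the validation hazard ratio of about 2, with its interval of 1.1 to 4 spanning a slight to a large effect. Eleven is a workable boundary for this pipeline rather than a biological threshold. Without a comparison group on other treatment, the result cannot distinguish checkpoint resistance from generally worse prognosis, nor show that fusions cause either.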